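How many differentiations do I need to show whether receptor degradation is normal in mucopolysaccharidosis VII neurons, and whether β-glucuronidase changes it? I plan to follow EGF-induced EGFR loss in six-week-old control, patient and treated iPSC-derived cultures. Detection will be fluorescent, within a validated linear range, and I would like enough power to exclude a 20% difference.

Saturated bands could hide a difference, but your validated range takes care of that. The difficulty is that every repeat observes the same representative of a varied group. Repetition reduces noise, yet it cannot expose a failure among members that travel another way and are never measured.

Your representative is EGFR. More differentiations could give you a very tight interval around no effect, and a confident but mistaken report that degradation is intact and enzyme does nothing.

Normal EGFR turnover in these neurons can coexist with stalled degradation of the coxsackievirus and adenovirus receptor (CAR), which enzyme reverses. CAR uses lipid rafts, and that probably accounts for the contrast, though the evidence is narrow. So add CAR before calculating power, and don't economize by piloting in progenitors, where both receptors can behave normally.

Stimulate separate wells with recombinant canine adenovirus type 2 fiber knob at 200 ng/mL for 15 minutes at 4°C, followed by ligand-free medium at 37°C. Try 0, 0.5 and 2 hours, and adjust until control neurons clearly lose CAR, roughly half being a reasonable expectation. Express receptor/actin as a percentage of baseline. Then estimate the variation between differentiations for each receptor, size the experiment for the noisier one, and test disease and treatment effects separately for each.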